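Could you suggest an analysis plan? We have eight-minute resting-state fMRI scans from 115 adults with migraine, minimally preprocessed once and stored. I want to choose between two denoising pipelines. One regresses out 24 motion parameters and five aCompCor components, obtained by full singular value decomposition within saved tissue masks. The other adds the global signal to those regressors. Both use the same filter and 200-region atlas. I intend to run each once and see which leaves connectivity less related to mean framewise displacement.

A motion benchmark inherits any randomness in the denoising that produced it. With ICA-AROMA, the random start changes which components are removed, the effect survives pooling across a cohort, and subsequent DiCER amplifies it. Such pipelines need about ten runs from the ICA onward, reported as a mean and range.

Your regressors come from motion estimates, a global average and a full singular value decomposition of fixed data. Nothing starts randomly, so go ahead with one run each.

For every connection, correlate its strength with mean framewise displacement across participants. This is QC-FC. Summarize it by the signed mean and also the median absolute value, since positive and negative connections cancel. Compute its rank correlation with the distance between regions, which global signal regression can worsen, and check that familiar networks remain distinct.

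To judge the gap, resample participants with replacement, using the same sample for both pipelines, and recompute the difference each time. Choose using that bootstrap interval together with the distance and network checks.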